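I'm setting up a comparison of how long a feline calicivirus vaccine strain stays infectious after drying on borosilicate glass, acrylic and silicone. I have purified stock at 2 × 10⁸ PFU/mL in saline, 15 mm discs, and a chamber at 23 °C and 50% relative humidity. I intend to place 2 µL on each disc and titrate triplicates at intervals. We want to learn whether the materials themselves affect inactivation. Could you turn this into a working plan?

The main thing to change is the loading. Your drops will spread on glass and bead on silicone, and virus dried at more PFU per wetted area stays detectable longer. Identical drops suit a question about splashes, but yours calls for matched density.

1. Clean the discs and measure saline footprints from photographs with a scale bar. Each undiluted drop holds 4 × 10⁵ PFU. Divide this by the wetted area, never the disc area.
2. Pick a common density, such as 2 × 10⁴ PFU/mm², and confirm that recovery starts several logs above detection. Try applying an equal dose and volume within equal marked circles, watching for retraction or escape.
3. If silicone will not stay wetted, adjust concentration to target density × footprint / drop volume. Supposing footprints of 12, 5 and 2.5 mm², your 2 µL drops would need 1.2 × 10⁸, 5 × 10⁷ and 2.5 × 10⁷ PFU/mL, respectively. Report total dose and drying time for each, since neither will match.
4. Load a second set of every material at 2 × 10³ PFU/mm². Expect noticeably shorter survival, possibly by severalfold, and schedule early samples accordingly.
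5. Keep your chamber settings fixed and titrate from deposition until virus is undetectable. Regress log titer on log time, dropping time zero and permitting curvature. Estimate when each curve meets the same detection limit, with confidence intervals.
6. Plot those times against density on logarithmic axes. Materials that share a curve probably differ mainly through spreading, while an offset at equal density points to another material effect.
7. On glass, compare one drop with three separate drops of the same suspension. Dose and area both triple, so survival should be similar.

Keep both checks in steps 4 and 7, because the approach rests on glass and coated glass, and extending it to polymers is an extrapolation. It also does not fully separate density from drying speed.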